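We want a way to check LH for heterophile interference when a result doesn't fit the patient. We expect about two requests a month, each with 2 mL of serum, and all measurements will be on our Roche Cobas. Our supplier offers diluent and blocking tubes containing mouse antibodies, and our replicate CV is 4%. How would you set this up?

Best answer: Adding antibodies to an antibody-based test raises the question of whether the test will respond to the additive itself. That requires an assay susceptible to the blocker. Beckman Access/DxI LH is one: the tubes send some results up 2- to 40-fold, probably because its anti-mouse particles interact with the added mouse antibodies. You are measuring on Cobas, however, where that treatment leaves LH essentially stable.

So use the tubes in the ordinary way. Split the serum, treat one portion as the manufacturer directs, and assay both in the same run. Flag differences beyond 2.8 times your CV, or about 11%. A clear fall supports heterophile interference. As with any blocking test, an unchanged value doesn't exclude it, so continue to pursue a result that remains clinically implausible.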